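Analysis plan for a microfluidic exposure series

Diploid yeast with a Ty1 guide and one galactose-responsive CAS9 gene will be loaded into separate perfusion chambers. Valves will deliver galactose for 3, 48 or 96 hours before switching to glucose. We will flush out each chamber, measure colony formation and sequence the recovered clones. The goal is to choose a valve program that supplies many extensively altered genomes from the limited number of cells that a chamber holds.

Clones recovered after days of exposure probably descend from cells in which cutting made a few changes and also removed CAS9, ending the process. Chamber time therefore should not be fitted as a dose.

We will compare mean alterations per clone between programs, including clones without CAS9 and listing the event behind that loss separately. We anticipate roughly three throughout, not counting aneuploidy, with drastically poorer survival after long exposures. Because that expectation is provisional, this comparison will check it. We will adopt the three-hour program unless longer ones clearly add events.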